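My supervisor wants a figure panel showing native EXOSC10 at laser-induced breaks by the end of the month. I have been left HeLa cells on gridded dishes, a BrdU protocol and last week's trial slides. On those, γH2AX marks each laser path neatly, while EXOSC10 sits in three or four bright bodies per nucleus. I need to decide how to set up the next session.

Those bodies should be nucleoli, and they probably leave little EXOSC10 available for a stripe. Longer exposures would just saturate them. I will instead disperse the protein into the nucleoplasm with actinomycin D, at 40 nM for the hour before I irradiate. That concentration mainly inhibits RNA polymerase I. I must resist adding extra for a prettier picture, because blocking polymerase II as well would weaken recruitment. Unirradiated dishes with and without drug will show me whether the protein dispersed, and the figure legend will state the pretreatment.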